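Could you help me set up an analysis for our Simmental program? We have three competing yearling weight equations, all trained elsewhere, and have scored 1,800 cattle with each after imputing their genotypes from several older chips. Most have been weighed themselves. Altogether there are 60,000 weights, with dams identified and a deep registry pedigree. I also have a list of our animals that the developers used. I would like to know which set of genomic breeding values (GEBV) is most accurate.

The essential choice is to estimate a separate residual variance for each GEBV. Setting it to zero seems natural for a marker sum, but genotype and registry errors break that logic. Each equation weights badly imputed markers differently, so the constraint could even reorder your candidates.

Begin by discarding the listed animals' records. Run a pedigree animal model on each GEBV, and investigate identity, parentage and imputation wherever heritability falls clearly below one.

Then pair each GEBV with weight in a two-trait REML analysis. Give weight its usual fixed effects and, if supported, maternal genetic and maternal permanent environmental effects. Leave all genetic covariances free. Estimate both residual variances and their covariance, requiring only positive definiteness. Initialize the GEBV residual at no less than 5% of its variance.

Compare the equations on cov(a,g)/√[var(a) × var(g)], with a the direct additive effect on weight and g that on GEBV. Tabulate GEBV heritabilities and standard errors alongside.

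In theory, suppressing independent noise multiplies accuracy by about the square root of GEBV heritability, while suppressing positive residual covariance raises it. Direct evidence is thin, so refit with the constraints to see your own net change.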